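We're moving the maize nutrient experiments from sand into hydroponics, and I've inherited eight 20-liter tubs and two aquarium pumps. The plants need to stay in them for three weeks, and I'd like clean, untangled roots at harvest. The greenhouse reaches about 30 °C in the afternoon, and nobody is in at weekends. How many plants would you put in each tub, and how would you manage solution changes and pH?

I'd grow four plants per tub, or six if you're harvesting small seedlings. Maize roots tangle readily, so give each plant a wide, open-bottomed plastic mesh sleeve. Start with seedlings germinated in paper rolls to avoid clinging sand, and hold them in foam collars in opaque lids.

Use half-strength Hoagland solution for the first week, then full strength, keeping your test nutrient at its treatment level. Change it after week one, then every Monday and Friday. Maize yellows easily, so supply 50 to 100 µM chelated iron, preferably Fe-DTPA.

Adjust to pH 5.8 each weekday with dilute KOH or HCl, using NaOH instead of KOH for potassium experiments. Supplying about a tenth of the nitrogen as ammonium slows upward drift, and 1 to 2 mM MES helps over weekends. Top up with deionized water, leaving a small air gap below the lid.

Your main weekend risk is losing aeration in warm solution. Run an airstone from each pump to every tub, with check valves, and buy a larger pump if bubbling is weak. Wrap the tubs in reflective foil, aiming for solution at about 25 °C or below.

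The tub is your replicate, so eight allow two treatments with four replicates. For more treatments, repeat runs or use individual 5-liter buckets, which also eliminate tangling.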